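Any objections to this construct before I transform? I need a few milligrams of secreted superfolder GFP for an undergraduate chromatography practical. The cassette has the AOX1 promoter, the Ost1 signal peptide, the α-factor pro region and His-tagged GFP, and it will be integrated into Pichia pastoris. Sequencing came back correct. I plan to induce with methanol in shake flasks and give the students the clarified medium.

Go ahead with it. That leader is a concern when superfolder GFP is made in wild-type Saccharomyces cerevisiae. There, the receptor Vps10 sends GFP from the Golgi to the vacuole, and the hybrid suffers more than a plain Ost1 fusion. The pro region offers little in return, since its chief service to this protein is assisting posttranslational ER entry, which cotranslational Ost1 makes unnecessary.

Your host is Pichia, where hardly any of this GFP ends up in the vacuole. The hybrid clears the ER quickly, leaves little in the cells and can be expected to beat the complete α-factor leader. You have no reason to reclone or alter the strain.

Pick a few integrants, induce as planned and immunoblot pellet and supernatant. Experience with leaders is mixed across labs, so confirm that most of the product is outside and of the right size before preparing the class batch.

Should next year's practical use another protein, try Ost1 alone, the hybrid and the complete α-factor leader together, scoring both cleavage and yield.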